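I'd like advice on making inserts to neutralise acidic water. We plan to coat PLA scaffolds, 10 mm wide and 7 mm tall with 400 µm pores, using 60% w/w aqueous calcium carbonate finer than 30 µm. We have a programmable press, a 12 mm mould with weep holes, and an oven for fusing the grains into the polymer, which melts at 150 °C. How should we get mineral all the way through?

You might fear that running water will rinse the powder straight off, but fusing it into the polymer anchors it.

The harder part is that your carrier liquid has its own way out. Whenever that is so, filling has a deadline: the solids must arrive while there is still enough liquid to carry them. Your weep holes probably set that deadline. A cautious 1–5 mm/min reaches full force yet leaves little coating, despite the generous pores. Such inserts would be exhausted early, and you could mistake that for a limit of the design.

Make the stroke fast. Compress a spare to choose a force below yield; for scale, 1200 N in your bore is about 10 MPa. Add about 1 mL of slurry and press in displacement control at 100–200 mm/min until that force is reached, then stop. Leave the packed powder in place, heat at 155 °C for 45 minutes, cool, sonicate in water for 30 minutes and dry. Mineral should make up roughly 6–8% of the final mass, and a cut section will tell you whether it reached the middle. Rehearse the stroke on another spare, and if the press overshoots, set it to stop earlier while keeping the speed.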